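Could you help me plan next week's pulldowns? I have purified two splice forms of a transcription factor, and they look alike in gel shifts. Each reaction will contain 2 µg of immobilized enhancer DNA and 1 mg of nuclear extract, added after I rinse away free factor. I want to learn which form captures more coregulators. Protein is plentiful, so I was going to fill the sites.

Let coactivator recovery set the amounts. More factor sometimes captures less, even before the sites fill and despite your rinse. This is not established for every factor, so test yours.

1. Keeping everything else constant, carry a twofold series of each form, roughly 0.06 to 4 µg plus zero, through extract incubation and all washes.
2. Probe for a coactivator both are known to recruit.
3. Find each form's lowest dose giving nearly maximal signal over the blank, extending the range if an endpoint wins.
4. Compare coregulators at those doses, which may differ severalfold despite matching gel shifts.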